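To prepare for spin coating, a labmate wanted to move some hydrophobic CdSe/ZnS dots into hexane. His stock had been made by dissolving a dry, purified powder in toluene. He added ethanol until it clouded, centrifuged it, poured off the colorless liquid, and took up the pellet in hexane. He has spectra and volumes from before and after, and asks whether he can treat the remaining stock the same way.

His procedure is sound. Ethanol causes trouble when dots in oily crude must be caught on silanized beads, where retention needs an oil film and therefore an immiscible loading solvent such as methanol. This stock is purified powder in toluene, which mixes fully with either alcohol. There is no oil film to preserve, and a centrifuge collects agglomerates without needing them to adhere.

He should precipitate, spin and redissolve the rest as before. To check recovery, he can multiply each dilution-corrected first-exciton absorbance by its volume and divide the final value by the initial one.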